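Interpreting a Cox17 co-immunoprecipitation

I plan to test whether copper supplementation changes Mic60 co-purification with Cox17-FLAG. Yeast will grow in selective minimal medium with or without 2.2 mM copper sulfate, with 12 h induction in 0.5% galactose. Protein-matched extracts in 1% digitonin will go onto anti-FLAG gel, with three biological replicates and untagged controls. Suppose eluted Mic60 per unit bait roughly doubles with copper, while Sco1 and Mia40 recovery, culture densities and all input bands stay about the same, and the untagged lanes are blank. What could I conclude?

Your copper dose is high enough that I would first consider toxicity or altered protein abundance. To explain the result, though, either would need to double Mic60 recovery selectively. Similar culture densities argue against substantial poisoning, steady inputs exclude a comparable change in bait or partner levels, and you have normalised to recovered bait. Unchanged Sco1 and Mia40 recovery also argues against a general change in bait import or accessibility. Mild stress remains possible, but it is an unlikely explanation for this pattern.

I would also consider copper carried into the extract, where it could oxidise cysteines or bridge proteins after lysis. General aggregation should show up in the untagged lanes, and indiscriminate thiol chemistry would probably affect Sco1 and Mia40, both of which have reactive cysteines. Neither happens here, and washing the cells should remove most of the medium's copper. A selective effect after lysis is not excluded, but I would rank it lower. Including iodoacetamide and adding a little copper to an unsupplemented extract would check it.

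You could reasonably conclude that copper supplementation selectively increases the association of Mic60 with Cox17-FLAG, by about twofold as measured by co-purification under these induction conditions. That supports a copper-responsive interaction, although it does not establish direct binding, a twofold change in affinity, or that copper-loaded Cox17 is the form involved. To address the last point, I would next test whether a copper-binding mutant of Cox17 that still reaches mitochondria loses the response.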